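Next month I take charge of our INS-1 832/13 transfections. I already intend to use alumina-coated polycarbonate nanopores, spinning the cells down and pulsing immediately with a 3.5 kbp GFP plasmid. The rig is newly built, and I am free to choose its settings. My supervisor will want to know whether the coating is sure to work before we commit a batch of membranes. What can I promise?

I can be firm about the improvement. In this cell line, with this size of plasmid and only minutes between spin and pulse, alumina-coated pores deliver dramatically more than bare or PVP-coated ones, which deliver very little. Fibronectin is about as poor as those, so it offers no shortcut. Whether alumina acts through cell contact or through plasmid passage is still open, but my choice doesn't hang on that.

The advantage isn't established at other pulse settings, so I won't improvise. My procedure will be as follows.

1. I'll start with PVP-coated membranes of 200 nm nominal pore size and about 0.6% porosity.
2. I'll give them about 12 nm of alumina by atomic layer deposition at 90 °C.
3. I'll bring the cells down with one minute at 200g.
4. I'll put the membrane on the plasmid, diluted to 0.2 mg/ml in Milli-Q water, with 0.5 mm between the electrodes.
5. I'll deliver 28 V pulses lasting 200 µs, at 40 Hz, for 40 seconds, and then repeat that train once.

I can't promise a particular yield from a new rig. For its first run I'll label the plasmid with YOYO-1 and go straight to the flow cytometer, taking an unpulsed control and a sample from a stock membrane along with the alumina sample. That will show whether our hardware delivers as it should.

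I also won't promise that the culture comes through untouched. Even coated nanopores leave fewer cells at 48 hours than no treatment does. I'll measure GFP expression and count the cells at that point, because a good percentage could conceal a small harvest.

I'll tell my supervisor to expect much better delivery than stock membranes would give, with some loss of cells, and I'll send the batch for coating.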